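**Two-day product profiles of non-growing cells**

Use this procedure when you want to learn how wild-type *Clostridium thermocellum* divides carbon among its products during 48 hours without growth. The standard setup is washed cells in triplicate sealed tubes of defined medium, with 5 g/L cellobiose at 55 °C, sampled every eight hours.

1. **Leave urea in.** Removing nitrogen shuts fermentation down after about a day, stranding around half the sugar.
2. **Omit sodium sulfate and sulfide, and cut cysteine tenfold to 0.01 g/L.** Sulfur shortage halts growth while fermentation proceeds. We recommend it without a paired comparison against nitrogen omission.
3. **Deoxygenate thoroughly.** Less cysteine means less reductant.
4. **Wash growing cells anaerobically and inoculate at OD600 0.6 to 0.7.** Washing removes sulfur that would prolong growth.
5. **Include complete-medium and sugar-free tubes.** These reveal handling damage and background products.
6. **Start timing when OD levels out.** Cells first double about once.
7. **Measure cellobiose, glucose, ethanol, acetate and lactate.** Glucose accumulates, and lactate becomes a principal product.
8. **Base rates and yields on moles of cellobiose consumed minus half the moles of glucose released.** Otherwise, unfermented sugar inflates rates and depresses yields.
9. **Report each eight-hour interval as a result for sulfur-limited cells.** Activity drops quickly at 55 °C, so keep early and late rates separate.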